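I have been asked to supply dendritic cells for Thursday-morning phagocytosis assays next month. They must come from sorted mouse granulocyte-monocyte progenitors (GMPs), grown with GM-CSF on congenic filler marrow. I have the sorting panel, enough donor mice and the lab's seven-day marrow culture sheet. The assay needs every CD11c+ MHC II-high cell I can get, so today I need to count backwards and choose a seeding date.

I should count back nearly three weeks. Our seven-day sheet suits dendritic cells from monocyte-dendritic cell progenitors, whereas those from GMPs peak after the second week and are mostly CD32b-positive. Two extra days would still leave me far too early. I will plan a 21-day culture, replace half the GM-CSF medium every three to four days, and aim to harvest within days 16–21. That estimate rests on one laboratory's work, so I will first count donor dendritic cells per well on days 7, 14, 17 and 21.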